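# Rod damage in zebrafish retina reads as dorsal beside the optic nerve but mostly ventral from the midpoint

In light-lesioned adult zebrafish retina, two reasonable ways of scoring a narrow, central band of damage give opposite answers about which side is worse. Cell counts in 300 µm windows on either side of the optic nerve head show rod loss only dorsally. Measured from the midpoint of the retinal arc, the rod lesion extends about three times farther ventrally than dorsally, although the far ventral retina is spared. The nerve is a convenient but off-centre landmark. It lies in the ventral half of the section, so counts beside it cannot be read as a comparison of halves.

The likely reason for the reversal is that most of the band lies between the nerve and the midpoint. Anything in that stretch changes sides when the divider changes, however you normalize the lengths. Sampling and measurement may also contribute: the ventral window is more peripheral than the dorsal one, and local cell loss is a different quantity from lesion extent.

A workable way to compare halves is to trace the whole arc from margin to margin and divide it at half its length. Mark the lesion borders separately for each photoreceptor subtype, because their patterns differ. Rod loss is partial and graded, so use a fixed threshold; a reduction of at least 50% in rhodopsin in situ signal works. Measure how far the lesion extends on each side of the midpoint, and express each distance as a percentage of the half arc. This gives the extent of damage, not the fraction of cells lost.

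To check whether the divider matters in your material, mark the rod lesion borders once on existing sections that contain the nerve. Calculate dorsal and ventral extent twice, dividing first at the nerve and then at the midpoint, and see whether the more damaged side changes.

The reversal occurs in transverse sections from pigmented adults three days after they swim freely for 30 minutes in diffuse, UV-containing light at about 200,000 lux. Whether it holds for other strains, ages, lamps, exposures or section planes isn't established. The much broader UV cone lesion reads as mainly dorsal either way, although the ventral window misses substantial damage in the ventral half.

Nerve-based windows are fine for matching earlier counts, provided you describe them as dorsal or ventral to the nerve. When your claim concerns retinal halves, divide at the arc midpoint by default and measure each subtype from there.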